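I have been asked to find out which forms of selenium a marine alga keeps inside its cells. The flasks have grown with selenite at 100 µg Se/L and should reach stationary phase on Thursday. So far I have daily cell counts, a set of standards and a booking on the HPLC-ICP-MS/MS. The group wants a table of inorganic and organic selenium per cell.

My table will count everything in the pellet as intracellular, so the harvest needs the most thought. I would normally rinse with isotonic saline. That dilutes trapped medium, but selenite can stay on the cell surfaces and end up in my inorganic column. I need phosphate in every wash, since it removes more, probably by competing for binding sites, and largely spares the organic forms.

I'll make ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, without calcium or magnesium. Filters can retain extra selenite, so I'll collect at 5,700 × g for 20 minutes. Then I'll resuspend and spin three times at 3,800 × g for 10 minutes, all at 4 °C, and freeze immediately in liquid nitrogen.

How will I know it worked on this alga? A clean rinse cannot reveal what stayed bound. I'll split pooled culture and compare extracts after one, two and three washes, with and without phosphate. I want selenite per cell leveling off while organic peaks hold. Whatever remains goes into my table as putative, wash-resistant selenite.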